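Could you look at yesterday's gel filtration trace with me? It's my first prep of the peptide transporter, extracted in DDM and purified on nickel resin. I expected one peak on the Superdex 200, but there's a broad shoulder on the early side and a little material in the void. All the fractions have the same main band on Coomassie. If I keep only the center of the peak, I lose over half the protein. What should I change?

I'd first try gentler handling with less concentration before the column, because the shoulder and void most likely represent aggregating transporter. Aggregates dissociate in SDS, so they give the same band. Keeping half isn't bad for a first prep, either.

Reinject the center and shoulder separately, without concentrating, and rerun some center after a night at 4 °C. If the center stays sharp, it's usable and the damage probably happened earlier. If it regrows the shoulder and void, the buffer needs work. If the two fractions interconvert without making void material, suspect reversible oligomerization.

For the next prep, extract in 1% DDM for an hour, spin at 100,000 g for 45 minutes, and keep 0.03 to 0.05% DDM in all later buffers. Stay cold, remove imidazole promptly, and concentrate in short spins with mixing, using a 100 kDa cutoff if it retains your protein. Spin again before injecting.

If the center is unstable, it may have lost lipid. Shorten the washes and try CHS at a tenth of the DDM by weight, in 20 mM HEPES pH 7.5, 150 to 300 mM NaCl and 5% glycerol. A few millimolar of a substrate such as Ala-Ala may help, and LMNG/CHS is my fallback.

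If the shoulder persists, try a small prep with 200 mM arginine from extraction through elution, omitting it for gel filtration. It can reduce artificial pairing in detergent but may not suit your transporter, so compare with and without it on blue native PAGE. Check the flow-through and washes, since arginine can weaken nickel binding.

Save the shoulder for a nonreducing gel, too. If it shows disulfide-linked dimers, add 0.5 mM TCEP.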